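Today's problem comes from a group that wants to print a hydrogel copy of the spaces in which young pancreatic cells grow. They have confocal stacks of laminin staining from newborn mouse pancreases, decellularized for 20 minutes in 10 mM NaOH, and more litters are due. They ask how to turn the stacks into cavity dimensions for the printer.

Such images record whatever shape the matrix takes after losing its cells. Newborn matrix collapses even in brief, dilute alkali, so these stacks would give you the wrong cavities. Make new scaffolds, and stabilize them while the cells still provide support. Agitate each fresh, intact pancreas for 5 minutes in the crosslinker EDC, at 5 mM in 0.1 M MES, pH 4.7. Then rinse and decellularize. Lobules and basement membranes survive, and the cells still come out. The evidence is qualitative, so check your dimensions against native tissue before printing.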